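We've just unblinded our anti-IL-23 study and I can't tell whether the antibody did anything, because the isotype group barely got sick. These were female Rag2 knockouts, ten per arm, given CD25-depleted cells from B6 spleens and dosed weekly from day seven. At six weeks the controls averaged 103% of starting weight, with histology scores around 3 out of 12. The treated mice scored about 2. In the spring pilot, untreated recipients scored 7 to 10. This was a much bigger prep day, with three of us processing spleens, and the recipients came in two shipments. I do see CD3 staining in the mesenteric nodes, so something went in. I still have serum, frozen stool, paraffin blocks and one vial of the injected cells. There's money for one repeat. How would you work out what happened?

My best bet is that the big prep delivered too many Tregs or a different cell dose from the pilot. With controls scoring 3, there was little disease to prevent, so the study is inconclusive about the antibody.

First, plot scores by shipment, cage, injection order and, if preps weren't pooled, operator. Then work through these, likeliest first:

1. Depletion may have failed because beads or columns were overloaded. Stain the vial for viability, CD3, CD4, CD19, CD44, CD62L and Foxp3, using Foxp3 because depletion reagents can mask CD25. Foxp3 near 10% of CD4s means failure, while a few percent is expected. The fix is scaling reagents to the cell count.
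2. The effective dose may have been low after a long day. Calculate naive CD4s per mouse against the pilot. Milder disease in later injections supports deterioration, but viability after thawing won't tell you viability on the day. Smaller, cold, promptly injected batches address this.
3. If you didn't enrich for CD4s, the dose may have been too high. Around 40 million depleted splenocytes (6 million CD4s) can protect where 20 million cause colitis, because a large conventional CD4 pool, with B cells and residual Foxp3+ cells, rebuilds Tregs. The vial's percentages would look normal and your threshold may differ, so check the injection records. If mice got substantially more than in spring, move this to the top.
4. The recipients may have lacked the right flora. Run Helicobacter PCR on stool, with 16S if needed, against any pilot material, and check vendor barriers and antibiotic records. Both shipments could differ from spring. If so, colonize recipients from a permissive colony three weeks before transfer.
5. Six weeks may have been too early, particularly if the pilot ran longer. Rising lipocalin-2 in serial stools would support that.

Have both studies' colons rescored blind together and stained for CD3 and Foxp3, since nodal CD3 only shows that some cells engrafted. Use the serum to confirm that anti-IL-23 was present only in the treated arm, which excludes a dosing mix-up.

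For the repeat, give 400,000 to 500,000 purified naive CD4 cells from one pool, checked before injection for about 1% Foxp3+ or less. Use one shipment, 12 to 15 per arm mixed within cages, and a few untreated recipients to reveal any isotype effect. Make histology the primary outcome, allowing eight to ten weeks. Before committing the antibody, confirm that five mice get sick under those conditions.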